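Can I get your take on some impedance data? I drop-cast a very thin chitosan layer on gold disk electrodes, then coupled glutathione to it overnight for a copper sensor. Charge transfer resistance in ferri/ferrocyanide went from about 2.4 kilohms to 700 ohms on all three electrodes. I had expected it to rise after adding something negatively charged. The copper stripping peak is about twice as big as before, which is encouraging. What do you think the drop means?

My best bet is that you have lost much of the chitosan and now have glutathione bound directly to the gold. Overnight, excess thiol may penetrate a very thin film and displace it. Glutathione forms a short, leaky layer, so resistance can fall despite its negative charge. It also binds copper well on gold, so the larger stripping peak does not prove that coupling worked.

The next possibility is that the chitosan dissolved or swelled in the coupling solution, especially if the pH was below about 6 after adding all reagents or you did not neutralize the cast film. Successful coupling could also have opened up the film, but I would accept that only after excluding the other two.

To tell them apart, run three overnight controls: chitosan in buffer alone, chitosan with glutathione but no coupling agent at the same pH, and bare gold with glutathione. A drop in buffer alone indicates dissolution or swelling, while a further drop with glutathione indicates displacement. A drop that needs the coupling agent supports real modification. Measure copper stripping on all of them, and keep the impedance solution's pH fixed because both coatings change charge with pH. For confirmation, sweep a spare electrode from about -0.2 to -1.3 V versus Ag/AgCl in deaerated 0.1 M KOH, where a reductive desorption peak reveals gold-bound thiol. A missing peak does not prove the film is intact, since thinning may begin before bound thiol is detectable.

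If it is displacement, couple glutathione to chitosan in solution with EDC/NHS at pH 5 to 6, dialyze thoroughly and cast the purified conjugate. To keep coupling on the electrode, try an hour at several lower glutathione concentrations. Check dry thickness on matching gold slides, and reject conditions that leave the film thinner than buffer alone before comparing copper peaks. If the buffer is responsible, neutralize the dried film in 0.1 M NaOH for five to ten minutes, rinse, and couple near pH 7 for about two hours. Light glutaraldehyde crosslinking is worthwhile if your copper buffer is acidic too.

Should glutathione on bare gold give an equally good copper peak, consider dropping the chitosan. Compare the two over ten or so stripping cycles in your real sample matrix first, since fouling and stability may decide which is the better sensor.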